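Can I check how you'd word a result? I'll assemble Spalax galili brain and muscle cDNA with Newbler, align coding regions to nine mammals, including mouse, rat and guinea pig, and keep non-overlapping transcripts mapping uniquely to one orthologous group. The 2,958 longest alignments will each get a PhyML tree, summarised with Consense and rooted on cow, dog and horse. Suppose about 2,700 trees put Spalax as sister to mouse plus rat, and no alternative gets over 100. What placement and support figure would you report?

The wording depends on whether anything in the pipeline could have manufactured that much agreement. One candidate is your choice of the longest alignments, which favours long, well-expressed, well-assembled genes. For the cutoff to determine the topology, though, shorter genes would need to have a systematically different history, and there is little reason to expect that. Longer alignments mainly give better-resolved trees. Including shorter ones would probably lower the percentage by adding noise, but it is very unlikely to overturn a lead of at least 27 to one.

Another candidate is long-branch attraction, since mouse and rat evolve quickly and a shared bias can affect many genes at once. It would have to mislead the great majority of your likelihood trees in the same direction, however, and the grouping you recover is the one expected from established rodent classification. Spalax is a muroid outside the family containing mouse and rat, while guinea pig is much more distant. Cow, dog and horse lie safely outside the rodents and provide a suitable root. The remaining trees, about 260, are unsurprising given ordinary estimation error, occasional orthology mistakes and some incomplete lineage sorting.

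I would report Spalax as sister to mouse plus rat, with about 91% gene-tree support. You could write, substituting the exact counts: "Among the species sampled, Spalax galili was placed as sister to the mouse and rat clade in approximately 2,700 of 2,958 maximum-likelihood gene trees (91%), with no alternative placement recovered in more than 100 trees (3.4%)." In the figure legend, describe the Consense value as the percentage of gene trees containing that clade, so that readers do not mistake it for a bootstrap value or a posterior probability.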